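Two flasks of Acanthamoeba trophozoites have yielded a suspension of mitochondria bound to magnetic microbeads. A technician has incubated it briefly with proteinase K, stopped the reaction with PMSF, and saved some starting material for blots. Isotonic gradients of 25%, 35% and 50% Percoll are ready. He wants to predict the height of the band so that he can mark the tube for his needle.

Treat each particle as a mitochondrion of density M joined to lighter foreign membrane of density L. If that membrane occupies a fraction f of the total volume, adding the masses gives:

D = (1 − f)M + fL = M − f(M − L).

Because M exceeds L, reducing f raises the particle density D. Cutting a few tethering proteins can release whole fragments, so the tiny mass digested is a poor guide to the effect. Beads can be left out of the calculation, since untreated mitochondria reach the same interface with or without them.

From top to bottom, the starting layer densities are approximately 1.07, 1.08 and 1.10 g/mL. Untreated particles stop at 25%/35%, and only a small rise is needed to carry them through the middle layer. He should therefore mark 35%/50%.

This model is plausible but not directly tested, and it predicts little movement when f is already small. He should spin some saved starting material in parallel, retain both interfaces, and compare mitochondrial and contaminant markers. Nothing in the equation requires broken membranes, so integrity needs its own check by electron microscopy.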